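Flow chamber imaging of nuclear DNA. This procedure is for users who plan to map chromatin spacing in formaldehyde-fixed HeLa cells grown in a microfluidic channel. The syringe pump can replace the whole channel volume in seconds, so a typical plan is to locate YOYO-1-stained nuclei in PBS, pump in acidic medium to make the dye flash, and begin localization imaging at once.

1. Leave acid out of the pump program. An abrupt change shrinks even fixed nuclei, by about 40% in volume with acidified water, and shortens measured spacings.
2. Fill the channel with fresh PBS containing 0.5 mg/ml glucose oxidase, 40 µg/ml catalase and 10% (w/v) glucose. Stored mixture has already turned acidic.
3. Stop the flow and seal the ports for three to five hours, because gradual acidification on the cells distorts them much less.
4. Follow pH in a matching channel, and record as it nears 3.7 and isolated flashes appear.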